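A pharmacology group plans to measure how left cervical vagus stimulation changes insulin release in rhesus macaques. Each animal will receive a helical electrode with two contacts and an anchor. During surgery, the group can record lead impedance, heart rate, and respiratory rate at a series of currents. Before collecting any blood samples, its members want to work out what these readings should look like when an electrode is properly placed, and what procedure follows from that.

Start with the source of the signals. A cuff can excite any nerve it surrounds, so each response reflects everything enclosed. In rhesus macaques, the sympathetic trunk generally runs against the vagus, and fusion is common enough to plan for. Wrapping the undisturbed cord can thus drive both.

Impedance depends on the electrode and its conducting surroundings, so a normal value of about 2.4 ± 1 kΩ at 1 kHz fits either arrangement. Heart rate combines slight vagal slowing with any sympathetic acceleration. A rise is therefore suspicious, whereas no change is ambiguous.

It follows that exclusion must begin with anatomy. Bluntly release about 3 cm using vessel loops, and track the trunk throughout under magnification, treating an unseen trunk as possibly fused. Dissect it off, carefully opening the adventitia or epineurium where shared and leaving fascicles unharmed. Place the two contacts, then the anchor, with all coils excluding it.

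Next, verification needs a large signal. Effective stimulation lowers heart rate by just a few percent but can roughly halve respiratory rate. Hence breathing is the endpoint, and extra current to force bradycardia is unwarranted. The animal must breathe for itself under an agent that preserves the response, such as propofol.

Because slowing lags by about 15 seconds, apply 30-second trains with at least 30 seconds of rest on each side. Use 30 Hz biphasic pulses, 100 µs per phase, climbing from 0.2 mA. Because baselines differ, compute 100 × (rate − baseline) / baseline. Require a reproducible decline greater than 20%, anticipated around 0.8–1.2 mA. Cardiac acceleration calls for inspection, reseating, and another test.

Awake rate changes are less consistent, so from about two weeks use nasal capnography and 10-second trains, seeking reduced carbon dioxide near 0.5–1 mA and stopping for discomfort.

This reasoning cannot exclude sympathetic fibers within the vagus. Its numbers and cardiac warning are sparsely supported, so check each animal, and do not assume they apply to other species, other anesthetics, or the right side.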